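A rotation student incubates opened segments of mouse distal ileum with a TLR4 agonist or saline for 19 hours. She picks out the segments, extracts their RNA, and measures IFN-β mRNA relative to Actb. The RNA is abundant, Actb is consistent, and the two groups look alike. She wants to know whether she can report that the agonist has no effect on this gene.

1. Why is that conclusion premature?

Villi break away during long incubations and can carry all the detectable induction. She measured the leftover wall, which supplies RNA and Actb anyway.

2. What should she collect next time?

She should pellet the medium and rinses, initially trying 500 × g for five minutes at 4 °C, and immediately lyse these villi separately. Adding wall RNA would dilute their response.

3. Which samples should she compare?

She should pair treated and saline samples by mouse, fraction, and Peyer's patch status, because patch-bearing segments can release more responsive villi.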